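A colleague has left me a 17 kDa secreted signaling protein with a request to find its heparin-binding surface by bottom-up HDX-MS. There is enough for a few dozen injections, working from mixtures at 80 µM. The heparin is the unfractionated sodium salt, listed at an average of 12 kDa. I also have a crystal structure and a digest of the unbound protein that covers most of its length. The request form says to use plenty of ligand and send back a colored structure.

Plenty of ligand would be my habit too, but these chains are long enough to carry several proteins each. They bind rather indiscriminately by charge and might aggregate the sample. Even one chain per protein could leave me with missing peptides and a structure colored as protected from end to end. Calculating occupancy would give me no warning.

So I'll begin with protein in fivefold excess over chains and work upward in heparin only as needed. The mass concentration is µM protein × kDa per chain / (1000 × ratio), which makes 80 × 12 / 5000, or 0.192 mg/mL. Beside that I want a 2:1 tube at 0.48 mg/mL and a tube with no heparin.

Salt could weaken the complex, so my first job is to look for a gel filtration shift in the actual labeling buffer.

Then all three tubes get a trial with deuterium. A plain digest might look fine and still tell me nothing about wholesale protection. I'll use 10 seconds, 30 seconds and 5 minutes, expecting the early points to be the most informative. For each ratio I'll set coverage, uptake and raw envelopes against the unbound protein. Any double humps need a look before I take centroids, since they could be aggregates, a tightly bound fraction, or free and bound molecules side by side.

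The final experiment gets the smallest dose that preserves the peptides and protects the same limited regions on repeat. Widespread protection or lost peptides will send me lower, and a flat difference plot will send me slowly higher. The basis for 5:1 is slim and other labs have had mixed outcomes, so my own repeats must justify it.

On the figure, I'll highlight regions that show up with the least heparin and grow with more. Those seen only at 2:1 get marked as possibly indirect. I'll check for positive patches on the structure, remembering that protected neutral or floppy segments could reflect folding or protein–protein contact. My reply will explain that partial binding can hide real contacts and that the main site needs confirming with mutants.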